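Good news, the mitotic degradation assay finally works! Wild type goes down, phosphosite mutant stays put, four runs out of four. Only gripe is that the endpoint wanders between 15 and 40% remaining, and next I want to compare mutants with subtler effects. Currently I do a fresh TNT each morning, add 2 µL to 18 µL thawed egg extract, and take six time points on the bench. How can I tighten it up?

I'd start by replacing the daily TNT with one pooled batch per construct, all from one lysate lot, snap-frozen in single-use aliquots at -80 °C, and getting the reactions off the bench. Check once that frozen substrate behaves like fresh.

1. Use a block or bath at 22 °C, since a few degrees of room drift changes the rate.
2. Reserve one extract prep for the whole comparison. Thaw aliquots once, pool them on ice, and start at a consistent time after thawing.
3. Make one master mix with energy mix and 100 µg/mL cycloheximide to prevent further translation. Keep calcium and EGTA constant.
4. Double to 4 µL plus 36 µL for easier pipetting, match inputs using blank lysate, and mix thoroughly but gently. Stagger the starts and sample straight into SDS buffer.
5. Put most time points within the first two half-lives and fit a decay rate and floor from unsaturated images, summing all bands. Rates reveal subtle effects better than endpoints do.

If the leftover wild type runs slowly, lysate kinases may be giving it a head start toward a hyperphosphorylated form that escapes degradation. This won't hold for every protein, so compare untreated TNT with a portion given bead-bound alkaline phosphatase (30 minutes, 37 °C), spin-desalting both so no beads carry over. If the endpoint drops, treat every construct.

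Include wild type and your stable mutant every time, and express each rate relative to that day's wild type over three or four runs. First try wild type in triplicate: scatter within a day points to handling, while scatter only between days points to reagents or temperature. If differences remain marginal, put a size-distinguishable wild type in the same tube as an internal reference.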